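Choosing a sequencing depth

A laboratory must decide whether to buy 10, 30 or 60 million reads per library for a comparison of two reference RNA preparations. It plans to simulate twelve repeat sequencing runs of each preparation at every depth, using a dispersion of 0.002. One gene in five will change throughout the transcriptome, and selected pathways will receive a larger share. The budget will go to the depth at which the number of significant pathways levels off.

The dispersion of 0.002 is realistic for repeat runs, and it lies in the range where the customary pathway test fails. On simulated counts with dispersions of 0.01 and below, gene set enrichment analysis (GSEA) with sample permutation and signal-to-noise scoring calls many sets that hold only a chance allotment of changed genes. Having enough runs to permute is no defense. A curve of significant pathways against depth would mix real detections with false ones, and its plateau would be a poor basis for spending money.

The main corrections are to change the test and to score it against the known truth.

1. Record which pathways receive extra changed genes. Add about 100 random sets of similar sizes as negative controls.

2. Generate several independent datasets at each depth, and verify their dispersions with edgeR.

3. For each dataset, rank genes by a signed measure of differential expression. Run preranked GSEA with the unweighted, or "classic", statistic. It works from ranks alone and permutes genes, which avoids these false calls in such simulations.

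4. At a false discovery rate below 0.05, tabulate the fraction of planted pathways recovered and, separately, the fraction of control sets called. The sensitivity of the preranked test cannot be taken for granted at this dispersion, and the first fraction measures it directly.

5. Apply camera, which takes correlation among genes into account, to the recovered pathways. Real pathways often contain correlated genes, which are likely to inflate significance under gene permutation. The eventual experiment will need this confirmation, so the budget should cover enough reads to pass it.

6. Plot confirmed recovery against depth, and compare it with a target chosen in advance, such as 80% of planted pathways.

The laboratory should buy the lowest depth that meets its recovery target while leaving almost all control sets uncalled.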